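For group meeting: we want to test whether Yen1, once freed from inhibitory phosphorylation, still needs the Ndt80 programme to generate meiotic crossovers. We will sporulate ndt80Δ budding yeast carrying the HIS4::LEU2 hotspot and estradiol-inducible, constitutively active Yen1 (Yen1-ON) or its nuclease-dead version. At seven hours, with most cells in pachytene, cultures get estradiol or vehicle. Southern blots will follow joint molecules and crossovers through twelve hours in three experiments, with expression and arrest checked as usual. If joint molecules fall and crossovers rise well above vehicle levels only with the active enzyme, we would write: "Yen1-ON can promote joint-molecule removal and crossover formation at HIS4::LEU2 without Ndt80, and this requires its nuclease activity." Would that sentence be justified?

Without Ndt80, cells stay in pachytene with little Cdc5, and double Holliday junctions accumulate largely unresolved. Substrate should therefore be present at seven hours. Could Yen1-ON still need something downstream of Ndt80 to reach it? Phosphorylation normally restrains both Yen1's activity and its nuclear entry, and the ON mutations relieve both. Proteins bound to the junctions might shield them, but that would give a negative result and cannot undermine the positive one we are supposing.

Escape from arrest would matter more, because the usual resolvases could then make the crossovers. But NDT80 is deleted, so it cannot be switched back on, and we are checking arrest. Some crossovers form in ndt80Δ anyway, and the vehicle cultures measure those, along with any effect of leaky expression. Effects of estradiol, the induction system or simply adding a DNA-binding protein are covered by the nuclease-dead strain, while the expression check would reveal if that protein failed merely because it was absent.

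Next I wonder whether the blots could mislead us. Joint molecules could disappear through degradation or through branch migration during extraction. Yet general degradation would not build up discrete crossover fragments, and extraction losses should be shared across cultures. Junction dissolution would yield noncrossovers. A fall in joint molecules together with a clear rise in crossovers, only with active enzyme and across three experiments, is hard to explain by any of these.

Yen1-ON might cut intermediates that the normal pathway would leave alone, or resolve junctions without the usual crossover bias. Induced levels may also exceed native ones. Those points would matter if we claimed that endogenous Yen1 normally does this, or that the crossovers are properly patterned and support segregation. Our sentence says only that Yen1-ON "can promote" the two outcomes at one hotspot. It does not even require Yen1 to make every cut itself, only that its catalytic activity be needed for the effect, which the nuclease-dead comparison tests directly.

I find no alternative explanation that survives these controls and contradicts the wording. We should run the experiment as designed, and if the results come out as described, the sentence is justified as written.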